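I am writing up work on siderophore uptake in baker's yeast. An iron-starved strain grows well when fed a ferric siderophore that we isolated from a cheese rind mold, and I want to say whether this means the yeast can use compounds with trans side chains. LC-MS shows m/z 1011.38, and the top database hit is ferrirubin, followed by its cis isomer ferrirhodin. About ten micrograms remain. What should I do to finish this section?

Your uptake claim depends on which isomer you supplied, and spectra of the iron complex cannot reliably decide that. Take a portion, pull the iron out with 8-hydroxyquinoline, and fragment the protonated ligand at m/z 958.47. Write "trans" only if you see a rich spectrum with an intense 828.399, meaning that internal hydroxyornithine (130.074 Da) has departed and left all three acyl groups behind. If serial acyl losses of 112.052 Da dominate, you fed the cis compound, even if a faint 828.410 appears. State in the paper that the geometry comes from MS/MS.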